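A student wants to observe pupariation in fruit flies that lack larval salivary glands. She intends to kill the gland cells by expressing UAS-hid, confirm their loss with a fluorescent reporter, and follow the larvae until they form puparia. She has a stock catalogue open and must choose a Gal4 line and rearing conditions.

**Which driver should she choose?** She should use GawB-derived hsp70-Gal4 without heat shock. Its constitutive activity in the glands lets hid destroy them while the larva survives.

**Why not choose a catalogued gland driver?** AB1, C147, T155 and 34B yield no surviving larvae with UAS-hid. Expression in essential tissues is the likely, though unproven, reason.

**How should she rear the offspring?** She should hold them at 25°C, never reaching 30°C, because heat can induce Gal4 throughout the body. Fresh, moist yeast paste allows them to feed and pupariate without glands.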